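A biophysicist who watches a trapped bead pull repeatedly one way along a microtubule might assume that it carries one kind of motor. Yet once lifted and allowed to tumble, it may pull the other way. Restricted rotation probably kept the same motors engaged. Many observations from one vantage can amount to a single test.

Worked case.

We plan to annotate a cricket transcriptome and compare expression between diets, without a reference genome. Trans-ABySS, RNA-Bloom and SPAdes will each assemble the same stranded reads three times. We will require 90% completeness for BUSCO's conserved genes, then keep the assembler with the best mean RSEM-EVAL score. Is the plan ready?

Every repeat views the candidates from the same side, so consistency will overstate how thoroughly they have been tested. The runs resemble successive pulls, and the score resembles the bead's orientation. What stays hidden is redundancy, which the BUSCO threshold also admits, and which could scatter one gene's reads across several contigs.

Tumbling gives a random new view, but a second score must be chosen deliberately. RSEM-EVAL tracks completeness and can excuse heavy duplication and misassembly despite penalising size. TransRate prefers lean, correct assemblies, even fragmented ones, and can nearly reverse the ranking. Because laboratories report mixed results, amend the plan to check both, with a common 200-base minimum. If they conflict, drop candidates poor in complete BUSCOs or proteins spanned by one contig. Among comparably complete survivors, choose the lowest in duplicated BUSCOs and uncovered bases.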